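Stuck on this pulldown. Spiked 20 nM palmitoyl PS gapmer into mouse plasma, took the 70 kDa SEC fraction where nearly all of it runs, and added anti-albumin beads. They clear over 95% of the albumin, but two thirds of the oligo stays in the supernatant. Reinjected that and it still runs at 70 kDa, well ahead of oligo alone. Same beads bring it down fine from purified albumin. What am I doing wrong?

Probably nothing. Your controls suggest that most of the oligo is on another protein that coelutes with albumin, which SEC alone can't distinguish. Histidine-rich glycoprotein (HRG) is a plausible but unproven candidate: it is much scarcer, but close in size and binds PS oligos far more tightly, with or without palmitate. The oligo could also be transferring during the pulldown, since binding is reversible.

1. Repeat the depletion on the supernatant. If the remaining albumin disappears but the oligo stays at 70 kDa, you have another carrier. Try anti-HRG beads next, then add back purified HRG.
2. Compare the fraction before and after depletion on a native gel, alongside oligo with purified mouse albumin. A distinct band present beforehand argues against transfer.
3. Capture proteins from the supernatant with biotinylated gapmer for mass spectrometry, using bare beads and excess untagged competitor as controls. Confirm hits by immunodepletion.

Also try your intended in vivo concentration, because a scarce, tight binder could dominate at 20 nM yet saturate after dosing.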